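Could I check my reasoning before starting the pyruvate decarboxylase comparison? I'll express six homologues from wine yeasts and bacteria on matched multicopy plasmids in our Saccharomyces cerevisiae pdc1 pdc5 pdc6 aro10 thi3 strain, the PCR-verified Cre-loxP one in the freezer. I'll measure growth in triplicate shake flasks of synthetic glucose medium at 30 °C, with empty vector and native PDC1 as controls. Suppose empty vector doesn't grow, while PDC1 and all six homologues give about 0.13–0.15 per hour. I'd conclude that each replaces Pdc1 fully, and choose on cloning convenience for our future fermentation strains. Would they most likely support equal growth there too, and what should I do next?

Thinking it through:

With a dead empty vector and every homologue matching PDC1, the usual reading would be full complementation. The negative control does make residual activity or an existing bypass unlikely, so I'd believe that all six enzymes work. Yet seven different enzymes landing on one rate makes me look at the rate itself. Healthy laboratory yeast generally grows at roughly 0.3 to 0.4 per hour on synthetic glucose. Even your native control reaches less than half of that, so unequal enzymes could be hiding beneath a shared ceiling.

What would impose it? Plasmid burden could contribute, though it would be a large cost for that alone. Thi3 regulates thiamine genes, and these enzymes need thiamine diphosphate, but standard synthetic medium supplies thiamine, which weakens that explanation. The strain's construction worries me more. Repeated Cre-loxP deletions leave loxP sites around the genome, and later rounds of Cre can recombine them, producing rearrangements. PCR showing that each gene is gone need not reveal that, or other mutations acquired along the way. I can't identify the cause from these numbers, but a damaged host would fit them well.

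If the host limits growth, an enzyme only has to support that reduced flux, and multicopy expression helps a weak one get there. In a vigorous fermentation strain, the same enzyme could become limiting.

So I would not expect all six to support equal growth in your future strains, although some may, and I'm confident this result couldn't justify choosing on convenience. First run the Pdc-positive parent with empty vector in the same medium, to see whether the slowness belongs to the deletion strain. Then make your choice by comparing the homologues against PDC1, at the intended copy number, in a fresh marker-free pdc1 pdc5 pdc6 derivative of your fermentation background.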